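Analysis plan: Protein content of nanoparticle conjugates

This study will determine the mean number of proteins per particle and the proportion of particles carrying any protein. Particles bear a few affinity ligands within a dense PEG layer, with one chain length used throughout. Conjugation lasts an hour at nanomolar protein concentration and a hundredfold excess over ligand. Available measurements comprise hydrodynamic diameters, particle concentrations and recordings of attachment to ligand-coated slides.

The primary outcome will be functional loading relative to a reference with protruding ligands, made with 5 kDa tethers and 3 kDa background PEG. Neither reagent excess nor diameter will count as evidence of saturation. A brush as long as the tether conceals sparse ligands and can reduce even streptavidin–biotin association to around 10²–10³ M⁻¹s⁻¹, leaving a majority of particles unloaded.

Both coatings will be titrated in tenfold increments through the micromolar range. Initial attachment rates will be obtained from washed, concentration-matched samples and corrected against blocked slides. The reference will be accepted only if it reaches a plateau far below transport-limited capture.

We will report mean loading as m = N × (sample rate/reference rate) and the protein-bearing proportion as 1 − exp(−m). The saturated loading N cannot exceed the ligand count. If the original coating underloads, production will move to the shorter background.

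Values will be labelled as inferred because they assume linear capture and Poisson statistics. Since evidence across chemistries is scarce, an incubation time course will test for permanently inaccessible sites.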